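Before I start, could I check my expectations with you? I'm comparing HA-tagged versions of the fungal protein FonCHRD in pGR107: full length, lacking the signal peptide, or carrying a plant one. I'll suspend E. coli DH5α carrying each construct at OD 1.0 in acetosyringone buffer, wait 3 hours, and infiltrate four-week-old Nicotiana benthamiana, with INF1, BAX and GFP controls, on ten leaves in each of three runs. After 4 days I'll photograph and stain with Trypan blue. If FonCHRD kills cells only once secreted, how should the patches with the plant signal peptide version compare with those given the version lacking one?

Leaf infiltration in acetosyringone buffer was developed for Agrobacterium tumefaciens and relies on that organism's biology. Acetosyringone activates the VirA/VirG system, inducing the machinery that cuts T-DNA from a binary plasmid and transfers it into plant cells. Only after reaching the plant nucleus can pGR107 be transcribed from its 35S promoter to launch the potato virus X vector and express the insert.

E. coli DH5α can maintain the plasmid, but it has neither this sensing system nor the transfer machinery. Three hours in acetosyringone will not supply them, and neither will a higher cell density. Failure of expression, normally an occasional problem with an individual construct, should therefore be essentially complete for all of them. The signal peptide cannot matter when the plant never makes the protein.

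The bacteria themselves could provoke a response, since a suspension at OD 1.0 presents plenty of molecules that trigger basal immunity. At most, this is likely to cause mild yellowing, with some Trypan blue staining at syringe wounds. It would be shared with the GFP patches and would not distinguish the constructs.

As planned, the plant signal peptide patches and those lacking a signal peptide should look alike, with no construct-dependent death, even if secreted FonCHRD is lethal. INF1 and BAX will also fail if delivered in DH5α. The plasmids should first be moved into Agrobacterium, such as GV3101 carrying the pSoup or pJIC SA_Rep helper needed for pGR107 replication, and protein accumulation checked by anti-HA blot before tissue collapses. The hypothesis then predicts necrosis and blue staining with the plant signal peptide, a GFP-like appearance without one, and death with the full-length protein if its native signal peptide works in the plant.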